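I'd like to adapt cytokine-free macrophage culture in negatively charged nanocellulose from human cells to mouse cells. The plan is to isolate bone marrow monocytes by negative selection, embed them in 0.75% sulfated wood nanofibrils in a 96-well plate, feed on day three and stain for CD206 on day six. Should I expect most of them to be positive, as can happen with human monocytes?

**Best answer:** Besides the change of species, there is a quieter assumption in your plan: that any material fitting the original description will reproduce the original effect. A description based on one physical property can cover surfaces that cells treat very differently. Matching it doesn't establish that you have kept whatever made the method work.

Your fibrils fit "negatively charged" by carrying sulfate, which induces little CD206 in human monocytes. I would suspect a low fraction in yours too, though the mechanism is unknown and mouse cells could rank the surfaces differently. The danger is that you would blame the mouse and drop a method that might have worked with another gel.

For human cells, which anion sits on the fibril matters greatly. Phosphate yields about four positive cells in five, carboxylate two in five and sulfate one in four, even with stiffness and substitution alike. That evidence is limited, but it tells you where to start.

Get 0.5% phosphorylated fibrils. Preserve their concentration by adding one part 10× PBS to 19 parts gel, followed by one part dense cell suspension to 20 parts salted gel. Run your sulfated material alongside, matched for storage modulus at 37°C, with unstimulated and M-CSF/IL-4 controls and a day-six viability stain. If the preference carries over to mice, the phosphate wells should be clearly ahead.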